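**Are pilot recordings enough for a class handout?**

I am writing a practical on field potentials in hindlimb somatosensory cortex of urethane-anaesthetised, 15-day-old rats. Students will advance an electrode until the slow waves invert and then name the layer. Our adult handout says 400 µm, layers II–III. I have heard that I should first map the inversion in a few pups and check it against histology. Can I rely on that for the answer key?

Slow waves arise from summed synaptic currents, and in these pups upper- and middle-layer excitation contributes little. The inversion therefore sits around 750–900 µm, in layers IV–V. Your adult handout would leave students 350–500 µm short and teach the wrong layer.

Mapping is a practical remedy, although the inversion is gradual and sometimes barely detectable. Record two or three matching pups with a cortex-spanning probe and neck reference, measure the inversion from the pia, and identify its layer from shrinkage-corrected dye tracks. Base your key on those profiles, and provide a labelled section for groups whose inversion is unclear.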